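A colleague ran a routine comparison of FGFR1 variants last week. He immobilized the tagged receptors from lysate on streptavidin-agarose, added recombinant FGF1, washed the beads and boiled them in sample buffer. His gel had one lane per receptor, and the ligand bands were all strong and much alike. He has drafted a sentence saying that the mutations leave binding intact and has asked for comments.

The conclusion is premature because no lane shows what the beads retain by themselves. Streptavidin-agarose can hold substantial FGF1, which comes off on boiling together with anything bound to FGFR1. Similar bands could therefore conceal very different receptors. This behavior is poorly characterized, but he can test his own resin by incubating it with FGF1 alone.

The most useful change is to repeat the work with FGF2. Its higher basicity should not deter him, as net charge predicts this background poorly. He should incubate loaded beads and an equal volume of unloaded beads with 5 µg each for one hour at 4°C. Both then need washing in lysis buffer with 0.3% Nonidet P-40, followed by PBS, before elution and blotting.

Once wild-type recovery clearly exceeds the blank, he can report (FGF2 on loaded beads − FGF2 on unloaded beads)/captured FGFR1. Merely subtracting a dominant background from the old bands would leave mostly noise. If the variants still match, he should lower the dose to exclude saturation before claiming unchanged affinity.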